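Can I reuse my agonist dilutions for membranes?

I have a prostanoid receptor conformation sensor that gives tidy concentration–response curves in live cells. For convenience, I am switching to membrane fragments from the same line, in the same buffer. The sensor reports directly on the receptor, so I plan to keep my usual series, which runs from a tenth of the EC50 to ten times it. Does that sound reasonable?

Plan for an EC50 roughly 10 to 30 times higher. Prostanoid receptors often lose affinity when cells are broken, and neither a direct sensor nor identical buffer protects against that. Your highest dose might give only a quarter to half of the maximum.

Use eight half-log concentrations from 0.3 to 1,000 times the live-cell EC50, if solubility allows, and confirm a plateau before normalizing. Support comes mainly from one laboratory and others report mixed results, so run live cells alongside to measure your own shift.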